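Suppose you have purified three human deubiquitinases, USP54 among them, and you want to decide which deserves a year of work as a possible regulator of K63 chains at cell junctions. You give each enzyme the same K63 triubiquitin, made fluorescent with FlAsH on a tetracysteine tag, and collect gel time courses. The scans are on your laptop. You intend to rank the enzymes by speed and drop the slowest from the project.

Now, a shared substrate sounds like a fair contest. But FlAsH impairs USP54, so you could drop that enzyme because of your dye. Can you scale its rate back up? No, there is no established factor. Can you add more enzyme? That only conceals the handicap.

You have to change the label. Take ubiquitin, swap its last glycine for a short tail with one cysteine, and join K63 diubiquitin onto it. Your cysteine now sits at the proximal end. React it with 1.1 equivalents of TAMRA–maleimide, quench with DTT, and clear away the free dye.

Next comes the step I want you to remember. Before tuning anything on the fluorescent substrate, pick an enzyme concentration using unlabeled chains, and digest both kinds side by side. Read them by Coomassie. Do this for all three enzymes, since each may respond differently to a label.

Once the pairs agree, fit the surviving triubiquitin fraction to exp(−k_obs·t). Compare those apparent rates at matched enzyme concentrations, and then decide how to spend your year.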